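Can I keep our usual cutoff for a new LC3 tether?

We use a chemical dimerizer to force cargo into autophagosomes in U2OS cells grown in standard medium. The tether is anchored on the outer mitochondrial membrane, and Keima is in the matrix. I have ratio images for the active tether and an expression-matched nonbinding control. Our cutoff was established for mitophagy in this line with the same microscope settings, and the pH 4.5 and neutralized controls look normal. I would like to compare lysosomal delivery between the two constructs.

Best answer: Keep your cutoff and run the normal analysis. Subtract background, segment on the sum of the two channels, and calculate I560/I440. For each cell, divide the Keima area above the cutoff by the total Keima area. Use identical settings for both constructs, show the ratio distributions, and compare them across independent experiments.

The time to worry about a forced tether is when it pushes lipid droplets into lysosomes. That load of fat can blunt acidification and prompt lysosomes to release their contents, so an acid-sensing reporter may miss the most cargo in the induced sample. Such experiments call for a location marker that does not depend on pH, along with a secretion check.

Your tether sits on mitochondria, so it is not filling lysosomes with stored fat. The exocytosis associated with droplet tethering does not appear to accompany induced mitophagy, and your cutoff was established with the same cargo, cells and optics. You can read an increase in acidic area over the nonbinding control as increased mitochondrial delivery.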